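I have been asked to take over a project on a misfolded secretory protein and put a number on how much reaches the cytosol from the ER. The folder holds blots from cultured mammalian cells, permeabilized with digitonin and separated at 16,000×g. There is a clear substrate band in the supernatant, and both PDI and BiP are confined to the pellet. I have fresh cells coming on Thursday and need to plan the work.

What else would survive that spin? Small ER-to-Golgi vesicles would, and my substrate could be riding inside them. The clean chaperone lanes only reassure me about ER rupture, since those residents mostly stay out of the traffic. For now, the old band sets a ceiling on the free protein extracted. I cannot guess the excess, which could be slight or the whole signal. The evidence behind that range is just qualitative blotting in one cell line, so I need my own measurement.

On Thursday I will give about two million cells 10 minutes on ice in 100 µl of isotonic buffer with 0.01% digitonin, retitrating if this line needs it. After 10 minutes at 16,000×g and 4°C, I will set aside the pellet and a little supernatant.

Then comes the step that matters most. The remaining liquid goes into the ultracentrifuge at 100,000×g for 30 minutes at 4°C, and I keep both fractions. Everything gets blotted. I want Hsp90 in the last supernatant, with no PDI, BiP or ERGIC-53, the last being my tracer for vesicles.

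I also want direct evidence that the substrate is exposed. Both supernatants get trypsin without detergent, starting at 0.3 mg/ml for an hour at 4°C. Free molecules should vanish and enclosed ones persist. A parallel tube with Triton X-100 will show whether the survivors are digestible. Detergent-free immunodepletion, beside an irrelevant antibody, can serve as a second check.

My number will be the final supernatant divided by the sum of that supernatant and both pellets, all in equal cell equivalents. It omits cytosolic aggregates and protein stuck to membranes, which I would pursue by protease protection and flotation. If I need a proteasome inhibitor to see anything, I am reporting accumulation under inhibition. And before writing "retrotranslocated," I need proof of earlier ER entry, such as a cleaved signal peptide.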